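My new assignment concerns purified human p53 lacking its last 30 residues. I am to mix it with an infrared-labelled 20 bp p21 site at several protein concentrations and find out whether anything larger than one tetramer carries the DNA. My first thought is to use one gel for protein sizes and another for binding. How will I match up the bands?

Matching across gels would be guesswork, and I can get both answers from one. Mildly fixed p53, including this truncation, keeps short duplexes through cold SDS-PAGE, even though glutaraldehyde hardly reacts with double-stranded DNA.

After binding, I will give each 50 µl reaction 5 µl fresh 0.25% glutaraldehyde for 20 minutes at 25°C. The samples stay unheated, spend equal time in SDS, and run at 4°C. I will scan first and stain second. Higher protein bands form without DNA too, so I will count only dye-bearing bands as carriers.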